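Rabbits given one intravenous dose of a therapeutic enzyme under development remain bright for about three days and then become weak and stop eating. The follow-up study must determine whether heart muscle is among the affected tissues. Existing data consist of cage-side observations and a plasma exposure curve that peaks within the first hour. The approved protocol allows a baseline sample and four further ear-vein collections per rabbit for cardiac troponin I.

A standard schedule would pair peak exposure with the onset of weakness, but it could miss injury twice. Leakage may start hours after dosing and subside before illness, leaving normal troponin despite a damaged heart.

**Sampling.** We will collect at baseline and at 6–8, 24, 48 and 72 hours, subject to humane endpoints. The 24- and 48-hour samples take priority, however well the animals look. The last is included because rabbit troponin can peak at 48 hours or keep climbing into illness.

**Comparison.** At each time, treated rabbits will be compared with vehicle controls bled identically.

**Timing check.** Evidence for these times is limited and mixed. Even in mice, labs differ on whether troponin drops after 36 hours or remains raised at 48. The analyst should plot each rabbit's values to establish the pattern here.

**Tissue.** Light microscopy may reveal necrosis by 72 hours, but normal sections will not override raised troponin. Part of every heart will go into glutaraldehyde for electron microscopy.

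**Reporting.** Negative conclusions will cover only the collection times.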